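Optical density is meant to track bacterial growth. In coloured wood hydrolysate, however, cells can lighten the medium while clouding it, so growth reads low against an uninoculated blank, which misses the fading.

Flow cytometry counts glowing reporter cells. The fluorescent inhibitor trans-Ned 19 can push negative cells over a threshold set without it, creating false positives. Each control omits something that the experiment itself does to the light.

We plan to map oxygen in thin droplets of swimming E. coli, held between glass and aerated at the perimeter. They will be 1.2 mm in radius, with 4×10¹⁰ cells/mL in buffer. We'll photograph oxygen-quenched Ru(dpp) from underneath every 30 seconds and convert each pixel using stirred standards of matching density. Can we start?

Stirred standards have the same weakness as those controls, because they omit settling. Oxygen will reach roughly 420 µm inward. Cells beyond that stop swimming and carpet the lower glass, dimming the dye, so the anoxic centre will appear to contain oxygen. Better-matched blanks help with the other two assays, but matching density cannot reproduce this layer. Amend the plan first.

1. Add bright-field imaging, and trace the dense core afresh in every frame.
2. Verify at high magnification that its cells have stopped swimming.
3. Exclude it from conversion and report it as inferred anoxic.
4. Convert only the motile shell, where oxygen should fall to about zero at the inner boundary.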